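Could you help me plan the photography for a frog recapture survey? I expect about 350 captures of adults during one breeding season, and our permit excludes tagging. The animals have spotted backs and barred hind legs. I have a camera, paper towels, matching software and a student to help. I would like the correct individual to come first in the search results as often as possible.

A frog photograph records shine and the shadows of bumps and muscles along with pigment, and software can match any of them. Towelling and shade still leave shadows, whereas covering the skin with water removes most of both nuisances. Posture also needs controlling, since sitting hides leg bars and swimming shifts them.

1. Wash each frog in a separate bath.
2. Have your student hold its ankles and dip it briefly, back upwards, just under clean, amphibian-safe water in an unpatterned container.
3. The student should gently extend the legs rearwards, leaving them slightly bent and untwisted, with the bars uncovered.
4. Shoot straight down through calm water, under an umbrella, with the flash off. Renew dirty or bubbly water.
5. Orient the images alike, adjust exposure to show the markings, and select the entire body and legs.

On days without help, photograph frogs loose in water and inspect at least ten candidates, since roughly one true match in five may miss first place. The supporting evidence is narrow, so check rankings with verified recaptures of your own species.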